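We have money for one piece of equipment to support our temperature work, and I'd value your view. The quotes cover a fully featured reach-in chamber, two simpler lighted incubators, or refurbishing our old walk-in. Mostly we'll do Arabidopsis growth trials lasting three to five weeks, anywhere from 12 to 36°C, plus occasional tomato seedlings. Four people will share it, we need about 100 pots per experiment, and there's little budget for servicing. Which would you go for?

I'd buy the two lighted incubators, provided one can be humidified. You can run treatment and control together, sharing is easier, and one breakdown won't stop everything. Swap their temperatures between repeats, moving the humidifier too, to separate incubator effects from treatment effects.

Before ordering, get written confirmation that each one:

1. Holds 12 to 36°C with the lights on for weeks, including any defrost cycles.
2. Can hold at least 80% relative humidity at 36°C, with an added humidifier if necessary. Above about 32°C, potted Arabidopsis can stall in drier air even when watered. The threshold is approximate, so pilot a tray.
3. Delivers about 150 µmol/m²/s evenly, or nearer 300 for tomatoes, preferably from dimmable LEDs.
4. Fits at least 50 of your pots with headroom, or 100 if experiments will overlap.

Add independent temperature and humidity loggers at plant height.

Choose the reach-in if only it can hold that humidity and you have comparable space for controls. The walk-in only wins if capacity matters most, and its repair bills could exceed your budget.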